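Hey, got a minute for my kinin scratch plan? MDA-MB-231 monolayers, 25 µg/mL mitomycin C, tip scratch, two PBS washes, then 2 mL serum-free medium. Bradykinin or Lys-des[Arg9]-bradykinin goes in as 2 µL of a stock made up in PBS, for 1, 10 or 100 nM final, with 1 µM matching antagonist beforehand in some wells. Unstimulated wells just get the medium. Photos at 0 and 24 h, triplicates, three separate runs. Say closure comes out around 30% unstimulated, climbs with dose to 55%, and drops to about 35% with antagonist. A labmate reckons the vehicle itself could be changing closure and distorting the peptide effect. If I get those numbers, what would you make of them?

Let's write down what a treated well gets that an unstimulated well doesn't: peptide, plus 2 µL of PBS in 2 mL. That PBS isn't matched in the control, so strictly it doesn't cancel. But it is a 0.1% addition of isotonic, near-neutral saline to a medium already full of much the same salts. We've also just washed every well twice with PBS, and the film left after aspiration is probably more than 2 µL. For your labmate to be right, diluting the medium by one part in a thousand would have to shift closure by many percentage points, which isn't plausible.

Now let's compare the doses. Each goes in as 2 µL, so the vehicle is constant while closure climbs, and PBS can't create that trend. The antagonist wells contain that PBS too, yet closure falls.

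The antagonist comparison has one more difference, because the blocker might slow cells on its own. To explain the whole drop from 55% to 35%, it would need to cut general motility by over a third. That is unlikely for a selective kinin antagonist at 1 µM, though antagonist-only wells would check it directly if we want to tighten the receptor claim. We might also ask whether the kinins add cells rather than move them, but with that much mitomycin C and no serum, there should be far too little division to nearly double closure.

So with those numbers, we'd conclude that the kinins increase MDA-MB-231 migration dose-dependently, by up to 25 percentage points or about 1.8-fold. The matching antagonists remove roughly 80% of that increase, consistent with bradykinin acting through B2 receptors and Lys-des[Arg9]-bradykinin through B1. We can add 2 µL of PBS to the controls for tidiness, but its absence doesn't change that reading.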